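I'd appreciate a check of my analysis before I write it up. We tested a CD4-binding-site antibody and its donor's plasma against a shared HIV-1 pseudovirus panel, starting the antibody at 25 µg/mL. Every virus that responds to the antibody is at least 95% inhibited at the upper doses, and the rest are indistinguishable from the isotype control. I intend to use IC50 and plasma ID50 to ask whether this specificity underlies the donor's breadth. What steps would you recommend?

Comparing IC50 with ID50 is the standard approach, and its weakness is that it misses antibodies whose curves flatten below 50%. Partly neutralized viruses are then called resistant, and a true match to the plasma can be rejected. That situation calls for absolute IC20, validated with control antibodies. Your responsive viruses all reach at least 95% inhibition, however, and the others show no activity. IC50 captures what your antibody does, so go ahead as planned.

1. Call a virus antibody-sensitive if it reproducibly reaches 50% inhibition by 25 µg/mL.
2. Apply a preset plasma cutoff, such as ID50 above 100, and tabulate where the calls agree.
3. Calculate Spearman's correlation between IC50 and ID50, with resistant viruses tied at the weakest rank. Substantial overlap and a strong negative coefficient support a common specificity.
4. Seek independent confirmation by checking whether established epitope-mutant pseudoviruses that resist the antibody also lose sensitivity to plasma.

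If many plasma-sensitive viruses resist your antibody, take that gap at face value and consider other antibodies in the donor.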